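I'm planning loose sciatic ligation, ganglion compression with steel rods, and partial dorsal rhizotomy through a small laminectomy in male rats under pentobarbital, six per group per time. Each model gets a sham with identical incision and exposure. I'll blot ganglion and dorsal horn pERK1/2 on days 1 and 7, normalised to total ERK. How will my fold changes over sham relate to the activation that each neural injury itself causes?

I picture what a sensory neuron and its dorsal horn partners go through. Pentobarbital provides little analgesia, so cutting skin, separating muscle and removing bone send a barrage into the cord, and ERK is phosphorylated within minutes. That first wave largely subsides over hours. By day 1, wound inflammation still supplies some input and glia may be responding, while by day 7 much of this has settled. Injured neurons, meanwhile, continue to experience constriction, compression or severed roots.

Could the exposure itself distort the answer? Each sham experiences the same exposure as its injured partner, so that activation is not wrongly credited to the neural injury. It can, however, enlarge the denominator. As a rough illustration, if an injury adds two units to a resting level of one, and surgery adds 0.3 to both groups, a threefold response reads as about 2.5-fold. Shrinking it to 1.5-fold would require shams at four times the resting level. I would not expect that in whole-tissue lysates a day or more later. Modest compression is plausible on day 1, especially after bone removal, and could reorder models with similar responses.

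I also think about the cells' last few minutes. Handling a sore limb can induce pERK, and phosphatases remove it during a slow dissection. Either could matter, but quiet handling, uniform terminal anaesthesia, rapid freezing and phosphatase inhibitors should keep both small. I would take the same ipsilateral segments throughout and avoid sensory testing just before collection.

I therefore expect your fold changes to be a fair measure of the activation each injury adds beyond its own surgical exposure, perhaps somewhat conservative on day 1 and closer to the change from rest on day 7. The matched shams are the right controls. I would show their pERK/ERK values alongside the ratios and avoid ranking models on small differences. A naive group is needed only if you also want to quantify the effect of the exposure itself.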